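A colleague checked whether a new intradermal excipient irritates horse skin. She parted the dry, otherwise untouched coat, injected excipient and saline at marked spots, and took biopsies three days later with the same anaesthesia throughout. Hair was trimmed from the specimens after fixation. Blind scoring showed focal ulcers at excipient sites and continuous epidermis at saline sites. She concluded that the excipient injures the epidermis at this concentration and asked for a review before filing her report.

Her conclusion is sound. Before accepting ulcers as a treatment effect in horses, a reviewer should ask what happened to the skin beforehand. Shaving and antiseptic scrubbing can leave microscopic ulcers and dermatitis that are still present days later under a surface that looks normal. Control sites then share the damage, which can be mistaken for a product effect or conceal one.

Here the injections went through a parted coat, and the hair was removed only from fixed tissue. The living skin met neither razor nor scrub, and fixed tissue cannot become inflamed. That source of ulcers is therefore absent, as the continuous epidermis at the saline sites also suggests.

The ordinary comparison applies. Saline accounts for the needle, the injected fluid and the anaesthesia, and blind reading guards against expectation. She should tabulate excipient and saline scores for each horse, summarise the paired differences, and report epidermal injury at the concentration and time examined. There is no reason to repeat the work with another skin preparation, and the report can be filed.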